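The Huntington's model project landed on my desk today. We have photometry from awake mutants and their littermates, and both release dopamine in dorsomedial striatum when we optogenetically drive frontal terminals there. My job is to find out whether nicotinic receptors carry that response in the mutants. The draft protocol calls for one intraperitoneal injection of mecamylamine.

That injection could make release look receptor-independent. Even 10 mg/kg, enough to blunt sensory-evoked dopamine, can miss optogenetically driven release. I'll implant optofluid cannulas and infuse under the recording fiber: 2 µg/µL mecamylamine at 0.06 µL/min for 10 minutes. Then I'll divide the peak afterward by the peak beforehand and compare with saline days in the same mice. Normally a bit more than half should disappear. I can't assume that for mutants, so the littermates will show me whether delivery works.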